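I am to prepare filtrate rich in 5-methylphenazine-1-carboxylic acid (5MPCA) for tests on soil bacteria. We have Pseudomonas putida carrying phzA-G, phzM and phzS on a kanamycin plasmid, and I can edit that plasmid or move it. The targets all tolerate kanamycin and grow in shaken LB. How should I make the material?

Antibiotic carryover needn't trouble me, given those targets. My instinct is to cut out phzS, whose product consumes 5MPCA, but that assumes an intermediate will wait around once its exit is closed. A cell may instead make less of it or divert it. Disrupting phzS in P. aeruginosa can leave hardly any 5MPCA in the medium, for reasons unknown. For P. putida this is only a suspicion, but an empty filtrate would make sensitive targets look resistant.

I'll use E. coli K-12 expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, since dropping that gene altogether is untested. I'll grow it overnight in shaken LB at 30 °C with kanamycin, then spin and filter. Results vary between labs, so I'll check by LC-MS for m/z 239.0815, which should be missing from an empty-vector control. Just before testing, both filtrates get 5 mM dithiothreitol to increase activity, and each new target also gets a titration of dithiothreitol alone.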